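We couple antigens to antibodies to send them to chosen immune cells. But a short peptide cargo can stick to mouse dendritic cells on its own, through an unknown partner, and the antibody's specificity no longer predicts the destination.

Now take ubiquitin, which enzymes attach to other proteins. Give it a histidine tag, and one substrate may be poorly modified while another is unaffected, possibly because of charge. Either way, you learn what an appendage does only by testing the final combination.

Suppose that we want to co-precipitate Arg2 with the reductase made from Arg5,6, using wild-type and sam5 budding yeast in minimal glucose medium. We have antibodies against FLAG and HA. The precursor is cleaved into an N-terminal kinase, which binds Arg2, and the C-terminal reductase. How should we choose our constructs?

We need two handles on one assembly, where their effects may compound. The binding map is our antibody specificity, and a healthy single-tagged strain is our unaffected substrate. Trust either, and we might study a broken pathway.

Indeed, individually tolerated C-terminal tags on these proteins can together make yeast require arginine, although the kinase should be untagged. The wider assembly probably suffers. Deleting SAM5 relieves the defect, so test both backgrounds. Spot washed untagged, single-tagged and double-tagged cells on minimal plates with and without 1 mM arginine. Feeding arginine leaves the defect in place, so move or change a tag and retest until the pair grows unsupplemented in both.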